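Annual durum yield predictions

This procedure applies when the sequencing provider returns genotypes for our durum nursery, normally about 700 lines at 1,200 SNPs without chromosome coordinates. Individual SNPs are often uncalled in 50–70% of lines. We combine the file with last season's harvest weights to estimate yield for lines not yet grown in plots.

Thinly spread reads miss different sites in each line, leaving scattered evidence of shared ancestry.

1. Impute all lines jointly with random forests, using genotypes alone, to draw on that evidence.
2. Log masked-call R², but let no near-zero median veto the method. Heavy missingness lowers recovery while typically widening the predictive lead over means.
3. Run repeated yield cross-validation on forest-filled and mean-filled files, holding folds fixed, because improvement is not assured.
4. Adopt the file giving the higher predictive correlation, since yield is what we select on.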